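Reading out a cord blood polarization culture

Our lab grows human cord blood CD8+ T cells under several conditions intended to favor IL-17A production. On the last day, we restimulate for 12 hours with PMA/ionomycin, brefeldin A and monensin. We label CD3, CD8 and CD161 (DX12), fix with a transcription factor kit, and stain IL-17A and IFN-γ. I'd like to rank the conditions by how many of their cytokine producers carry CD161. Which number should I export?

For each cytokine, export the CD161+ cytokine-positive CD8+ count divided by the total cytokine-positive CD8+ count. But change your staining first, because that numerator is probably too small. Restimulation strips much of the CD161 from the cell surface, apparently by internalizing it, and an antibody added before fixation misses it. Your ranking could partly reflect receptor loss. DX12 works on fixed, permeabilized cells, so adding it with the cytokine antibodies restores at least some detection.

At the next harvest, spare one well per cord and condition from restimulation and process it with the rest. Start with a dead-cell stain and follow with surface CD3 and CD8. After fixing and permeabilizing with Foxp3/transcription factor buffers, block Fc receptors. Make one cocktail of DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer, and leave it on for 30 minutes at 4°C. Acquire after two permeabilization-buffer washes. Place gates with permeabilized fluorescence-minus-one samples, and make sure an internal CD161-negative population hasn't shifted upward.

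This rests on slim evidence, so test your old and new orders side by side on a few cords. Without restimulation they should give similar frequencies. If the new order reads lower, suspect epitope damage, and if higher, suspect background or an existing intracellular pool. Then work out retention for each order as the restimulated CD161+ frequency over the frequency in the spared well. The new order ought to be nearer one. Should it stay well below, examine cell death and try a briefer restimulation.

Call the readout combined surface and intracellular CD161. It may not capture everything, and it may include newly produced protein stuck behind the transport block. Only sorting beforehand will tell you which producers were positive going in. Keep the IL-17A antibody too, because CD161 is a poor stand-in for it after PMA/ionomycin.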